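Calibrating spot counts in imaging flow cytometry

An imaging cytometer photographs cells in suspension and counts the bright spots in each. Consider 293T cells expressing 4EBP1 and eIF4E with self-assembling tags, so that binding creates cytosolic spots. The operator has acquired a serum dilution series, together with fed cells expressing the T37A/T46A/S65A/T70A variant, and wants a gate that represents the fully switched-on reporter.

Set this gate with 4EBP1 in which alanine replaces all serines and threonines. The four-site variant can acquire further spots upon mTORC1 inhibition, whichever instrument counts them, so a gate based on it makes partial responses look complete. Because this behavior has not been seen uniformly across laboratories, verify it locally. Run both variants beside wild type after vehicle or Torin1, starting at 50 nM for 12 hours and adjusting until wild type responds strongly. Within matched fluorescence gates, a valid standard scores equally high with and without drug.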